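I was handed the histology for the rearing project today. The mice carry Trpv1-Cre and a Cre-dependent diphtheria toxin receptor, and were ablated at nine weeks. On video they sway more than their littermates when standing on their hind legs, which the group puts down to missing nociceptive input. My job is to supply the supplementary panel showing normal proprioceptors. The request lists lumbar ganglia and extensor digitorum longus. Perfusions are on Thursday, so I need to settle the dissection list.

My first thought is that adult ablation should be safe. But the receptor was switched on whenever Cre first appeared, including in the embryo. Some proprioceptors express Trpv1 then, and they go on to supply back muscles and contact median motor column neurons. They could still carry the receptor at nine weeks, however TRPV1-negative they look.

Would the requested tissue tell me? The drop in a count is the subtype's share times the fraction killed. Suppose a third of back-type cells die. At L3-L4, where their share is around 10%, I would lose about 3% and never notice. In mid-thoracic ganglia, where it is around 60%, I would lose about 20%. The leg muscle would look fine either way. Above all, then, I must keep the trunk, from ablated mice and littermates alike.

I will put T6-T9 and L3-L4 ganglia in different tubes and count parvalbumin cells per ganglion, using Runx3 so that I don't include touch neurons.

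I will take erector spinae as well as the leg muscle, stain for VGLUT1 and neurofilament, and tally innervated spindles and tendon organs over matching regions. I want raw numbers, since percentages ignore missing structures.

I also need thoracic and lumbar cord for VGLUT1 and ChAT. I will count boutons on motor neuron somata and proximal dendrites, column by column. At lumbar levels, the limb-serving lateral column gives me a comparison beside the median column.

If the numbers are borderline, I can combine parvalbumin with probes for Tox (back), C1ql2 (abdominal) and Gabrg1 plus Efna5 (limb). I would try them on control adults first, as they were established in embryos and newborns.

I don't know how many cells actually die, so I will request a reporter cross and score labeled proprioceptors by level. If back endings and median column boutons are down while limb values hold, we cannot blame the swaying on nociceptors alone.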